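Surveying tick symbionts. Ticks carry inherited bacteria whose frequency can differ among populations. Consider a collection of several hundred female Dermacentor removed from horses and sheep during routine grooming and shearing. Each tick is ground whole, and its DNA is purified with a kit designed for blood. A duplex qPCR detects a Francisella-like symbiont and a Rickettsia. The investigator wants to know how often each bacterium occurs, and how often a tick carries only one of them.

Adding more template seems the surest way to find both bacteria, but it can manufacture absences. Extracts from ticks that have attached to a host may inhibit PCR, however little blood is visible. Affected reactions typically fail outright instead of running late, and the two targets may differ in susceptibility. A tick with both symbionts can therefore appear to have one.

Use 2 µl of undiluted extract in duplicate 25 µl reactions. To validate this, choose 40–50 test-negative extracts representing both hosts and all degrees of feeding. Add both targets to the master mix at 10,000 copies each per reaction, then assay every extract at 2, 5 and 10 µl alongside the spike alone. Check Cq, but above all count the missing signals for each target. Adopt a volume only if neither target ever fails, reducing it further as needed. Repeat any negative obtained with more template.

The effect is described in Ixodes and is not found by every laboratory, so let this check decide for your own species and reagents.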